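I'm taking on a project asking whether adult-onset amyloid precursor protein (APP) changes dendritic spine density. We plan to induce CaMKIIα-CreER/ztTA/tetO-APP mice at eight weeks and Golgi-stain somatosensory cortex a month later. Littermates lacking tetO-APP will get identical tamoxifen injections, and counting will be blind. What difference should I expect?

Tamoxifen could itself affect spines, but both groups receive it, so that doesn't confound the comparison.

What bothers me is that the genotype is being taken as proof of the treatment, with several dependent steps between them. Parts proven in other combinations can fail when joined, leaving the experimental group effectively untreated.

Here APP depends on ztTA passing along Cre's signal. If it doesn't, I'll compare two control groups and call APP harmless to spines.

So I provisionally expect no difference. For all its promoter strength and reporter efficiency, ztTA can give no detectable cortical transgene with these partners. That finding is unexplained and thinly supported, but ROSA-LNL-tTA does give two to three times endogenous APP, so I'll propose starting with it. Whichever we use, I'll first harvest about four induced triples and four of each control at two weeks. I want a human APP band with 6E10, checked against a positive lysate, and raised total APP with Y188 before I count any spines.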